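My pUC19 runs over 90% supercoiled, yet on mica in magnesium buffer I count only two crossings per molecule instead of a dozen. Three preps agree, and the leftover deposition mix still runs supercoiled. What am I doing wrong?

Probably nothing is wrong with your DNA or handling. Magnesium holds DNA loosely on mica, so plasmids can open out as they flatten, trading writhe for twist. The linking number stays the same while most crossings disappear, so two is plausible for fully supercoiled pUC19.

1. Test this first by trapping the molecules as they land. Treat fresh mica with 0.001% poly-L-ornithine for a minute, rinse, and deposit about 0.5 ng/µl DNA in 10 mM HEPES with 100 to 150 mM NaCl. APS mica also works. Image in that buffer if possible, since water rinses loosen plectonemes. On bare mica, 3 mM NiCl2 in place of magnesium also retains more crossings, though many are still lost. Include nicked pUC19 as a baseline. More crossings than on your usual surface would implicate the deposition conditions.
2. You may also be missing tightly wound crossings. Trace your existing images, expecting about 910 nm for pUC19. Open, full-length outlines support the first explanation, while short outlines with tall, rodlike stretches suggest unresolved interwinding, which calls for a sharper tip and 0.5 to 1 nm pixels.
3. Less likely, the plasmid is only modestly supercoiled. Your 90% measures the fraction in the fast band, which hides a wide range of linking numbers. A chloroquine gel against a topoisomer ladder will tell you whether you have the usual deficit of about 15 turns.

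Even with good trapping, expect somewhat fewer than a dozen resolved crossings, and use the gel to quantify supercoiling.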